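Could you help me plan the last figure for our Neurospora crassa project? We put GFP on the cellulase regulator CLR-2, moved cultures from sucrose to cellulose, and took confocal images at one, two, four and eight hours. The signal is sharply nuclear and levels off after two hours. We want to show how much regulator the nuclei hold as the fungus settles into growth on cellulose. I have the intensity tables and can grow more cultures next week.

A quick plot of those intensities could show a plateau where CLR-2 is actually declining. GFP is hard to digest and may go on fluorescing after its partner has been degraded. If it lingers in nuclei, as it appears to in Trichoderma reesei, the images will still look convincing. Whether your fusion behaves this way needs testing.

First, check that it complements a deletion strain. Try both tag orientations, since the wrong one can impair function and dim the signal severalfold.

Next comes the decisive experiment. Repeat the time course, freezing mycelium from each culture immediately after imaging it. Extract cold with protease inhibitors and run an anti-GFP Western blot with about 20 µg of protein per lane. Keep the whole region from the fusion down to free GFP, about 27 kDa.

Include an untagged strain to identify nonspecific bands, a much smaller load of a GFP-only strain to mark free GFP, and a stable fusion processed alongside to reveal breakdown during extraction. Image the GFP-only strain to see whether GFP equilibrates between nucleus and cytoplasm.

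From unsaturated bands, calculate the loading-normalized full-length signal and the intact fraction, which is full-length signal divided by the sum of all GFP-specific bands. If that fraction stays high, your intensities are a reasonable proxy. If it drops, plot the full-length band. Because your question concerns nuclei, you would then need to blot nuclear fractions too, as whole-cell extracts cannot locate the loss.

Compare the curve with cellulase transcripts. To examine turnover, add cycloheximide, starting around 50 µM, and see whether the band fades before the fluorescence does. Remember that early images can underestimate the protein, because GFP needs roughly 30 minutes to mature.

Without the blot, your legend should say that nuclear fluorescence persisted, while the amount of intact CLR-2 is undetermined and could have fallen.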